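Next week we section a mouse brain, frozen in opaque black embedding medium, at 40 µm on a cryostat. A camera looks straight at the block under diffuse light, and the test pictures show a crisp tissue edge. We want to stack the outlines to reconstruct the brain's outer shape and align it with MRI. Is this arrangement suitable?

Yes, keep photographing face-on. That view causes trouble with translucent paraffin, where buried tissue shows through and calls for polarized imaging with the light slightly off Brewster's angle. Your opaque medium already hides the tissue beneath it, so the outline belongs to the cut plane. Fix the focus, exposure and lighting, photograph a scale grid at the face, and take a frame after each cut. Align the frames, segment the outlines and stack them at 40 µm spacing. Look over the orthogonal views, then register the MRI to the volume.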